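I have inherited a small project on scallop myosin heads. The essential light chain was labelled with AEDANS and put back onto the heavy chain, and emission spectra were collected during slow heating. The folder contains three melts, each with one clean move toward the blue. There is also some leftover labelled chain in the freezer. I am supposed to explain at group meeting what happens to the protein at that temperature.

My instinct is to say that the dye gets buried, but that assumes a departing chain would turn redder. A free light chain supplies its own surroundings for the dye, and it can be the bluer form. That possibility rests on few spectra, so I need to measure it for scallop.

The leftover tube therefore matters most. I will excite at 365 nm and overlay unheated spectra of free and bound chain in matching buffer. Then I will heat each at 1°C/min and follow I450/I535, which rises with a blue shift. If the free chain starts higher and stays flat while the complex climbs toward it, release becomes my leading explanation. If their starting spectra coincide, I need another cause.

To back this up, I will cool aliquots taken along the ramp, spin them at 140,000 g for 20 minutes and look on gels for soluble light chain without heavy chain. I will need calorimetry before linking the step to regulatory-domain melting, and even then I cannot say which happens first.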